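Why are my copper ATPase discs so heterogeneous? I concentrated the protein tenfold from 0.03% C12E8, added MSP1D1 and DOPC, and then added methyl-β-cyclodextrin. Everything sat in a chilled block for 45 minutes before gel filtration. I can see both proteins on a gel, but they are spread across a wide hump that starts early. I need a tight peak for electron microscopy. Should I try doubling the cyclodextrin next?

Take the reaction out of the chilled block first. Being above DOPC's melting transition is not enough with this reagent. It seems to grab detergent faster than cold lipids can redistribute, so you get fewer good discs. Doubling it may just strip lipid.

Give your glycerol-free mixture 5 minutes in a 30 °C bath. Add one mole of cyclodextrin per mole of detergent in one shot, mix straight away, and leave it in the bath for 15 minutes, or 10 for a small test. Then return to 4 °C for a 20-minute spin at 100,000 × g and a column without detergent. A long spell at 20 °C buys you nothing, while 40 °C adds little and may unfold your protein.

Check your arithmetic too. Concentrators retain C12E8, so your protein stock holds roughly 0.3%, or 5.6 mM. Add whatever comes with the lipid.

The cold penalty is established only for empty discs, so try an aliquot first. To check for heat damage, redissolve the discs with detergent and substrate and compare turnover per enzyme with your original stock. Intact discs can read low simply because of their lipids.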